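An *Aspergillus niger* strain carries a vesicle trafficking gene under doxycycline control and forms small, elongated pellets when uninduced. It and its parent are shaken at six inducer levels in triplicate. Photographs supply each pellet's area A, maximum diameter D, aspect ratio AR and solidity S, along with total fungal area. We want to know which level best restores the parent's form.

Approximate a pellet's convex hull as an ellipse of area πD²/(4AR). The pellet fills fraction S, so A ≈ SπD²/(4AR). Substituting into morphology number gives:

MN = 2√A × S/(√π × D × AR) ≈ (S/AR)^1.5.

Size has vanished. Induction rounds pellets, lowering AR, but normal hyphae emerging patchily stretch the hull around empty space, lowering S. Equal proportional falls leave MN unchanged despite rescue.

Therefore, rank levels by separate gaps from the matched parent in D, AR and the pelleted share of fungal area. Patchiness is not established for every strain, so inspect edges before interpreting lower S.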